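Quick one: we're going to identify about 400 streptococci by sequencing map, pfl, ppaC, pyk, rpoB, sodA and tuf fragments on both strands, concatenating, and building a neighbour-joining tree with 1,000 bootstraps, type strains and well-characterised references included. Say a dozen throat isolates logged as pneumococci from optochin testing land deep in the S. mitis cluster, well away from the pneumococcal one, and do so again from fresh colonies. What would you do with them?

My first thought is whether these seven genes could be giving the wrong ancestry. Pneumococci and S. mitis exchange DNA, so a single locus can mislead, and another gene set could rearrange strains within a cluster. But one imported allele would usually just pull a pneumococcus toward the edge of its own group. To put it deep within S. mitis, well away from the pneumococcal references, most of the informative sequence across several separate loci would have to be replaced. That is very unlikely for a dozen isolates. I can check cheaply by looking at the individual gene trees or dropping each locus in turn. Weak bootstraps inside the diverse S. mitis cluster would not trouble me if the pneumococcal cluster is well supported and excludes these strains.

I also consider S. pseudopneumoniae, which can appear optochin susceptible, especially when incubated in air. Provided it is among the references, these isolates should have grouped with it if that were their identity. Repetition from fresh colonies has already made a handling error unlikely.

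Against the sequence evidence I have only an optochin result. Some S. mitis strains are susceptible, the phenotype depends on small differences in ATP synthase, and the throat is full of S. mitis. That is just where I would expect false pneumococcal identifications.

I would therefore reclassify the twelve as S. mitis, keep the original optochin results on record, remove them from pneumococcal counts and notify anyone who relied on the earlier names. I would retain the stocks and document the discrepancy by repeating optochin testing in 5% CO2 and checking bile solubility, expecting most to be insoluble. I would not delay relabelling for another gene panel, and would reserve genome sequencing for any isolate with strongly conflicting loci.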